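Dear student,

When a measurement adds together parts that behave differently, a large change in one can all but vanish.

Neurons offer an example. Remove a certain restraining protein, and signalling enzymes near the outer membrane switch on. Yet an extract of entire cells shows hardly any change, probably because it is dominated by enzyme from places where nothing happened.

In fly egg chambers, another enzyme gathers rhythmically at a contracting patch in each cell. Average over the cell's whole base and the rhythm disappears, since every local gain is drawn from nearby. Dilution and cancellation both leave a deceptively quiet total.

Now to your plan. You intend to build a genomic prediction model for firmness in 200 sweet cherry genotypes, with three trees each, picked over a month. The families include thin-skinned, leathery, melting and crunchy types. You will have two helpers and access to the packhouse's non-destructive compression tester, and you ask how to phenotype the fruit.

An intact cherry is your whole cell, with skin and flesh as its compartments. A variant affecting only skin could be diluted, and one pushing the tissues apart in firmness could cancel itself. You might then judge firmness hard to predict. I only suspect this in cherries, and unlike a microscopist, you cannot redraw the measured region afterwards. You must record the parts at harvest.

Strawberry gives a precedent. There, on limited evidence and for untested reasons, separate hand scores of skin and flesh can capture much more genetic signal than compression. Train with your helpers on a nine-point scale for each, and score on picking day, after taking instrument readings. Adjust for assessor and date, then compare heritabilities and prediction over about 100 random 80:20 splits. Keep both scores primary unless the tester matches them on both measures.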